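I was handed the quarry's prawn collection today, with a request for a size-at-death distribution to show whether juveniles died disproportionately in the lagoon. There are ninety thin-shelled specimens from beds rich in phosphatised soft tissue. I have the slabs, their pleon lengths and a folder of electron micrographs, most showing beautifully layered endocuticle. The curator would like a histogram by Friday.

Each length must represent a death. A growing prawn sheds repeatedly, so including moults could manufacture juvenile mortality.

Could I select carcasses from the micrographs? That would assume prawns lose their inner lamination before moulting, as proposed for lobsters. But their moults can retain even the finest laminae. I don't know how often, so those pictures cannot give me even a list of likely deaths.

I need muscle. First I'll check that comparable specimens from each bed routinely preserve it, since otherwise emptiness tells me nothing. Then I'll inspect every body under white light and 365 nm ultraviolet. Shell also luminesces, so I'll check seemingly empty ones by comparing spectra from several spots with local muscle and cuticle references.

Anything with muscle goes into the histogram. Well-exposed bodies lacking the expected muscle go down as moults. I'll be surest where the carapace alone has gone, provided the sediment indicates still water and quick burial. The remainder are indeterminate, and I'll plot their sizes separately so the curator can see whether they could change the answer.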